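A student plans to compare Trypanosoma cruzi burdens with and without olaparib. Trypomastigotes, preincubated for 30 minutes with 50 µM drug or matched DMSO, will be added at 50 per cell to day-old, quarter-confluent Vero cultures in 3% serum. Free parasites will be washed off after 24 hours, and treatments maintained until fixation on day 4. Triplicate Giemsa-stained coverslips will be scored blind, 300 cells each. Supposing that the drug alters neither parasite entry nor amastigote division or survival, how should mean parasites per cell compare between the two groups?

Parasites per cell is a ratio, so unchanged parasite biology gives an unchanged result only if both groups finish with similar numbers of host cells. Matched DMSO cancels the solvent's effects, but it cannot cancel an effect of olaparib on Vero proliferation.

Quarter-confluent cultures have room for about two doublings, and four days allows much of that growth even in 3% serum. When an infected cell divides, its amastigotes are shared between the daughters, while division of uninfected cells adds zeros to the count. Both dilute the mean without removing any parasites.

Olaparib inhibits mammalian PARP at nanomolar concentrations. At 50 µM for days, PARP trapping and replication stress are likely to slow even repair-competent cells substantially. Low serum and heavy infection will restrain the controls too, narrowing the gap, but are unlikely to stop their growth. As a rough illustration, 100 starting cells might become 300 with DMSO and 150 with drug. The same 1,500 amastigotes would then score as five and ten per cell. Scoring a fixed 300 cells conceals this difference in density.

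Mean parasites per cell should therefore be higher with olaparib, plausibly by roughly 1.5- to 2-fold, although the size needs measuring. This could be misread as the drug promoting infection. The student should record both host nuclei and parasites per unit area, compare total parasites per coverslip, and include uninfected cultures with and without drug. Confluent monolayers, or a dose shown to spare Vero growth, would make the per-cell comparison more reliable.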